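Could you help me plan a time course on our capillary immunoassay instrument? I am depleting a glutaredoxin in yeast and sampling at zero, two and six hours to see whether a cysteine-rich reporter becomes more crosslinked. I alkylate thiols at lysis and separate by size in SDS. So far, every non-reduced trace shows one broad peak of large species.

Most people would first add fully reduced runs, but all-monomer traces hide crosslinking differences just as all-oligomer traces do. Instead, split every time point across graded β-mercaptoethanol, tentatively 0, 1, 4, 10 and 30%, after checking your instrument's tolerance. Even the customary 4% may leave this reporter partly assembled. Hold protein concentration, reaction time and temperature constant. Subunits with fewer links should come free earlier, so compare oligomer area divided by total reporter area at a dose where time zero shows both monomer and oligomer. Verify any trend in independent cultures.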